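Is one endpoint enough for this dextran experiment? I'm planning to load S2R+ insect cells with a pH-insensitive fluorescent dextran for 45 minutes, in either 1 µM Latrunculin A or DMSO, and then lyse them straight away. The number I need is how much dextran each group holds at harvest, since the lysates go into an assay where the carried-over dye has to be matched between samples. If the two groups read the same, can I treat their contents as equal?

Yes, you can. The quantity you need is the amount held at 45 minutes, and your endpoint measures exactly that.

A single long incubation causes trouble when someone wants to know how quickly fluid enters. S2R+ cells send much of their endocytosed fluid back out within minutes, and latrunculin reduces both the inward and the outward traffic. Treated and untreated cells can then end up with similar contents despite very different entry rates. That question calls for a pulse of about 1 minute alongside the long one.

Your downstream assay, however, receives whatever dye is in the cells when you lyse them. It makes no difference whether that amount arose from fast entry with fast exit or slow entry with slow exit. Neither a brief pulse nor an efflux measurement would change how you match the samples.

Wash both groups in the same way, lyse them promptly, subtract a blank, and normalize fluorescence to the amount of lysate you will use. Keep the single endpoint, and if the values agree, report equal net accumulation and proceed.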